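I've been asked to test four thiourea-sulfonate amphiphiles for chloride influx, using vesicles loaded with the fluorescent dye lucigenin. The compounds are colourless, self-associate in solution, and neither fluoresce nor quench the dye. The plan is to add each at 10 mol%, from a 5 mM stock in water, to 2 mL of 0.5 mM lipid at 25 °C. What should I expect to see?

Optical interference would be the obvious concern, but these compounds neither emit nor quench. That leaves the fact that I'm judging self-assembling molecules through a single route of delivery. Their state depends on their surroundings, so a poor response might belong to the preparation as much as to the structure.

My route is plain water. With urea-carboxylate amphiphiles and a chloride electrode, that route can show no significant transport for compounds that work from DMSO. So I might see blank-like traces and wrongly write off the series. It's only a suspicion, since my compounds and readout differ and other labs get mixed results. Some of those carboxylates also perform similarly from DMSO and 95:5 water/ethanol in a pH-gradient assay, and no one knows why the two comparisons disagree.

I can't predict the traces, then, but I can make them interpretable. I'll use 5 mM stocks in neat DMSO as my default, adding 20 µL directly to the stirred cuvette. Water and 95:5 water/ethanol stocks will run alongside, at equal dose on the same vesicles, each with its own blank subtracted. Anything silent from water gets tried from DMSO, at higher doses too, and every result goes down with its stock solvent and concentration.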